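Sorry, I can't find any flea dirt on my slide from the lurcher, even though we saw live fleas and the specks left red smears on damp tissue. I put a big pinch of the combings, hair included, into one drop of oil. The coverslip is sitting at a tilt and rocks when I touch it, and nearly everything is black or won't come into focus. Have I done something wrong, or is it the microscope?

Your microscope is almost certainly fine. There's just too much on the slide, so the hair is propping up the coverslip and blocking the light. It's easily fixed.

Tip the combings onto white paper, lift away the hair and transfer a few dark specks into a drop of oil on a fresh slide. Spread them out and lower the coverslip, which should lie flat. You should be able to read print through it. Start with the 4x objective, then try 10x. Flea dirt looks like dark commas, coils or crumbs, often reddish at the thin edges, and won't bleed into oil as it does into water.

Live fleas and red smears already confirm the infestation, so the lurcher's treatment needn't wait for another slide.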